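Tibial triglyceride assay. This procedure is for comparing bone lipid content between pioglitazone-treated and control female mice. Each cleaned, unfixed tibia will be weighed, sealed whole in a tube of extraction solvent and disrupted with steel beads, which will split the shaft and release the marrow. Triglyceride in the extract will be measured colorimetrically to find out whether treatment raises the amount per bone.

Most people would simply assay every extract and compare groups, which is correct here.

1. Disregard shafts splitting in the tube. Broken walls matter in osmium μCT, where proximally ruptured tibiae read low for proximal and total fat despite good distal staining. Here, all the released marrow enters the extract.
2. Homogenise completely and use equal solvent volumes, so that recovery is comparable.
3. Convert concentration to triglyceride per tibia and compare the groups with all bones included, because breaking them is part of the extraction.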